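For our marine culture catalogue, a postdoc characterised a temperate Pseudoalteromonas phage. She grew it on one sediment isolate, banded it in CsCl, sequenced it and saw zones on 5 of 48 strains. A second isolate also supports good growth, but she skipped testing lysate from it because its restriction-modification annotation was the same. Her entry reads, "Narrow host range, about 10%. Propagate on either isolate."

A spot pattern is produced jointly by the phage, the test lawn and the bacterium in which the particles were assembled. Her five positives therefore describe one stock. Lysate from the second isolate might behave similarly, or differ severalfold and cover as much as 70% or so of the collection. Such large shifts are possible, but their frequency is poorly known.

An annotation lists enzymes without showing what they do to phage DNA. Any methylation they add would persist through banding and be absent from an ordinary sequence readout, so none of her precautions supports "either isolate".

She should raise the same plaque-purified phage on both, adjust to one titre, and spot all 48 strains in three replicates, separating clear from turbid zones. She should report each count and the Dice overlap, which is twice the shared positives over the sum of both counts. Any discrepancy calls for purifying and sequencing both stocks, then plating dilutions to distinguish inhibition from plaque formation. Meanwhile, the entry should name the isolate used and mark the other as untested.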